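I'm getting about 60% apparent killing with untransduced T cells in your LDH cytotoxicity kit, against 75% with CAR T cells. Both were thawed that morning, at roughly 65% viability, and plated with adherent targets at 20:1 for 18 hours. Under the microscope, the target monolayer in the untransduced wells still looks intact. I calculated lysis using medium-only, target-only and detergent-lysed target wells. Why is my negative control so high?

Most of that signal is probably LDH from the T cells themselves. The assay detects LDH from any damaged cell, and your calculation doesn't subtract effector release. At 20:1 and 65% viability, you added roughly seven to eleven dead T cells per target, depending on whether you counted total or live cells, and more will have died over 18 hours. The intact monolayer fits this, and your CAR value will be inflated too.

To confirm, plate each T cell preparation without targets, using the same cell number, medium, volume and incubation time. If these wells account for most of the excess signal, you have your answer. Include them at every ratio from now on, separately for CAR and untransduced cells, since they may die at different rates. After subtracting medium background from all wells, calculate percent lysis as 100 × (coculture − effector alone − target alone) / (target maximum − target alone). Your existing plate can't be reliably corrected without them, so don't treat the 15-point gap as the true CAR effect.

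For the repeat, rest the thawed cells overnight in complete medium, with low-dose IL-2 if they were expanded in it. Wash just before plating to remove released LDH, and count live cells. Aim for at least 80% viability, using dead cell removal or a density gradient if needed. Try 10:1, 3:1 and 1:1 in triplicate, since fewer effectors give less background and often better separation. Check that the detergent wells are within the linear range, because a saturated maximum inflates every percentage.

If effector background still dominates, switch to a target-specific readout, such as luciferase-expressing targets or flow counting of labeled targets. Impedance also suits adherent cells. Should untransduced cells show real target loss there, consider alloreactivity or nonspecific killing by recently activated cells, and use lower ratios with an antigen-negative target for comparison.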